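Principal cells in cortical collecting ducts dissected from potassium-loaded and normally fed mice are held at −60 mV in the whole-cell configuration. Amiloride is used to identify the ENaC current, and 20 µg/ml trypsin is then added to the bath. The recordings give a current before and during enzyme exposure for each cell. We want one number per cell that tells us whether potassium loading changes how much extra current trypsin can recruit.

Write the amiloride-sensitive current as ΔI(t) = B[u(t) + a(t)]. Here B is its value one minute before trypsin, u is spontaneous run-up starting from 1, and a is activation. Because a peaks around 3–5 minutes and then shrinks while u grows, waiting for a plateau loses signal and accumulates drift.

Therefore, cycle amiloride throughout and always read at +3 minutes. Dividing removes B, giving R = ΔI(+3)/ΔI(−1) = u(3) + a(3). Mock-treated cells from the same diet and segment have a = 0, so a(3) is estimated by R − mean R(mock).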